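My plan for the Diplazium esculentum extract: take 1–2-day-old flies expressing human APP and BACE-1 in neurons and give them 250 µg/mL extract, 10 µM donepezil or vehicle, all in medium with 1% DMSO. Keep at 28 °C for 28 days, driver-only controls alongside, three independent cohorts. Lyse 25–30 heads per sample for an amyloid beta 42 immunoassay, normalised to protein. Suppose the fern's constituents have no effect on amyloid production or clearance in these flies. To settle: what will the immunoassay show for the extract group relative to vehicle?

In these flies, BACE-1 cuts human APP and the fly's own gamma-secretase completes the release of amyloid beta. The immunoassay measures the extractable amyloid beta 42 present in heads at day 28, which reflects the balance of production and clearance. Dividing by total protein corrects for differences in head number and lysis yield.

If the extract changes neither production nor clearance, that balance stays the same. The groups also share their genotype, age, temperature and 1% DMSO, so any effect of warmth on Gal4 activity or of solvent on the flies applies to both.

Could plant compounds distort the measurement itself? Polyphenols can interfere with antibody binding and protein assays, but they would have to reach the lysate in appreciable amounts. A fly eats roughly a microlitre or two of food a day, containing about half a microgram of extract at most. Much of that stays in the gut or is metabolised and excreted, and only heads are collected. The traces left after dilution in lysis and assay buffers are very unlikely to shift either reading.

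The extract group should therefore show essentially the same amyloid beta 42 per milligram of protein as vehicle, with a ratio near 1. Individual cohorts will fall somewhat above or below that value through ordinary biological and assay variation, with no consistent direction. Both groups should read clearly above the driver-only flies, which lack human APP and should sit near assay background. Donepezil acts mainly on acetylcholinesterase, so its group may or may not show lower amyloid, and either outcome leaves this prediction intact.

I will report the extract-to-vehicle ratio with a confidence interval, treating the three cohorts as the independent replicates, and expect no detectable reduction.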